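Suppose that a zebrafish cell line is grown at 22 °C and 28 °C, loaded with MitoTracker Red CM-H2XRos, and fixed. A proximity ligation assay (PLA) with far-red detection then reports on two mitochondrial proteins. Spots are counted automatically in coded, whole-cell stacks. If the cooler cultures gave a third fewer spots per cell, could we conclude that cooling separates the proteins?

Observer bias is an unlikely explanation, since the images are coded and scored by software.

Notice, however, that every number comes from a sample already stained for something else. Such a comparison reflects the biology plus any effect of the stain, and a design that stains everything cannot tell them apart.

With green Duolink detection, this MitoTracker can diminish PLA counts, through an unidentified cause. Interference in fish cells with far-red reagents is not established. If it occurs, though, counts would be too low, perhaps unequally so, since temperature may affect loading. The conclusion would be premature.

Repeat the experiment with paired coverslips at each temperature, loading only one of each pair. Process and image them identically, so that any dye-related loss should appear within pairs. Judge the effect of cooling from the coverslips without MitoTracker. Use their stained partners to locate the spots and check mitochondrial content, preferring immunofluorescence for content if membrane potential differs.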